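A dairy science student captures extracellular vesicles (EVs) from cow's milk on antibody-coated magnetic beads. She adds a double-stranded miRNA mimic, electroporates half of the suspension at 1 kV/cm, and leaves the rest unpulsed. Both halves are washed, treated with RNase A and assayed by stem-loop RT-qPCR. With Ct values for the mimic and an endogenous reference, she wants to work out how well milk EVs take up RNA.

**1. Why might her comparison miss real loading?**

Mimic sticks to the beads, and some survives washing and RNase. With loaded cargo L and background B, pulsed over unpulsed is roughly (L + B)/B, which approaches one when B dominates. Harsher cleanup barely helps.

**2. What should she change?**

Above all, she should block the washed EV-beads with 25 µg/mL poly(A) carrier RNA for 5 minutes at room temperature before adding mimic, leaving the carrier in. She should then compare 0, 1 and 3 kV/cm, because the strongest field may load more.

**3. How will she know it worked?**

Blocking should lower the unpulsed signal, and enrichment should climb with field. For identically blocked and stored samples, enrichment is E_cargo^ΔCt_cargo / E_reference^ΔCt_reference, where E is the amplification factor per cycle and ΔCt is unpulsed minus pulsed. Encapsulated mimic should also become digestible once detergent accompanies the nuclease, whereas aggregates may persist. These checks matter because the settings rest on one cell line, bead type and cargo, and milk EVs may differ.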